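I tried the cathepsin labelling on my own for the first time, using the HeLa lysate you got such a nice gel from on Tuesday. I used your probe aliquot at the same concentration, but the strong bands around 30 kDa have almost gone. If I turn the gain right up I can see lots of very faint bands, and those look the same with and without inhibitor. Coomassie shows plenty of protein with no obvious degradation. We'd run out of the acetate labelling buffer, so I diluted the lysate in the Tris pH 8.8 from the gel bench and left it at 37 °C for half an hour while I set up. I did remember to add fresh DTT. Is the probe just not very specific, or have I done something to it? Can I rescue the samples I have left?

The Tris is almost certainly the culprit, and you're very unlikely to have harmed the probe. Most cysteine cathepsins unfold irreversibly at alkaline pH, and half an hour at pH 8.8 and 37 °C is plenty, even with DTT. The protein is still there, so Coomassie looks normal. The faint bands are ordinary background, which shows up at high gain and increases at high pH as other thiols become more reactive.

The diluted samples probably can't be rescued, as lowering the pH won't refold the enzymes, but they're still usable for a western. Any original lysate that stayed frozen or on ice should be fine. Otherwise, make a fresh batch.

Make up 50 mM sodium acetate at pH 5.5 (MES or citrate at that pH also works) and add fresh DTT to 2 to 5 mM. Dilute the lysate to about 1 mg/ml and keep it on ice while you set up. Pretreat one tube with 20 µM E-64 for 20 to 30 minutes, then label both with Tuesday's probe concentration, time and temperature.

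If the 30 kDa bands return and E-64 removes them, you're back on track. If they don't, try fresh lysate first, then a new probe aliquot. It's an easy slip on a first run, and your inhibitor control is what made it easy to diagnose.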